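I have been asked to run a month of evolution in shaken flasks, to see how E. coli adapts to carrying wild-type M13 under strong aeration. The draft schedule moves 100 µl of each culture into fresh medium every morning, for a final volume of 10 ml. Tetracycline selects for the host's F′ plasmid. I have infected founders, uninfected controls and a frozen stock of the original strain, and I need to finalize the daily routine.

The tetracycline keeps the receptor plasmid, but it does nothing to hold M13. Established infections make less phage and throw off phage-free daughters, so plain dilution could leave most flasks without phage within weeks. I should supply fresh hosts, which probably help by starting new infections.

Each evening I will start the uninfected ancestor from frozen stock in the same medium. Each new flask then gets 9.8 ml of medium, 100 µl of yesterday's whole culture and 100 µl of ancestor diluted 1:100. At similar overnight densities, the newcomers are about 1% of the cells. If the densities differ, I will adjust the dilution. This introduces gene flow, so the controls get it too. I cannot assume that 1% suffices in flasks, so I will pilot it alongside zero and a higher fraction.

Fast growth can outlast the phage. Every fifth transfer and at the end, I will therefore spot cell-free filtrate from every flask, controls included, on an ancestral lawn, and follow negatives with PCR for phage genes.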